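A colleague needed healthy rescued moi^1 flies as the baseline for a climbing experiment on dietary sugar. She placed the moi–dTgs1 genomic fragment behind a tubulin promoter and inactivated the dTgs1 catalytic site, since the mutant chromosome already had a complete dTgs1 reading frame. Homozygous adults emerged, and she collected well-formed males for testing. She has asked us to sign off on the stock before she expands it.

The stock should be rebuilt with both genes intact. Moi and dTgs1 share one message, and moi^1 leaves only about half the normal dTgs1 despite its complete reading frame. An inactive copy cannot replace that activity, so survivors may be impaired. Keep the promoter and restore the catalytic site. Then confirm on replicated blots that dTgs1, divided by its loading control, returns to the wild-type level. Score wings on every emerging adult, since choosing well-formed males conceals incomplete rescue. Rescue of climbing is unestablished, so test it against background-matched wild type.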